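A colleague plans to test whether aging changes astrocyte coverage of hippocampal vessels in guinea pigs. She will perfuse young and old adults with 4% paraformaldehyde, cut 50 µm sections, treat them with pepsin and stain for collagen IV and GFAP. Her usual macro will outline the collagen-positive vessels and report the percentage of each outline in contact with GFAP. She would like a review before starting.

The step that needs attention is letting collagen IV define the vessels. In perfusion-fixed cortex of adult rats, including healthy ones, segments with abundant GFAP very often show little or no collagen IV, and pepsin does not eliminate the problem. Whether guinea pig hippocampus behaves similarly is an open question, but a change of species or antibody gives no assurance. Her macro would skip any unstained segment and still return a plausible percentage.

I recommend starting with the approach advised for rats.

1. Reserve sections from both ages. Stain them for GFAP, collagen IV and an endothelial marker, making sure that the marker is still continuous after digestion.
2. Collect z-stacks and identify segments from the endothelial channel. This includes GFAP-poor gaps that she would otherwise pass over.
3. For GFAP-rich and GFAP-poor segments separately, divide collagen-negative length by total length. Compare these fractions at equivalent caliber and depth in the section.
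4. If there are gaps, try an independent label as the mask. A cold-perfused fluorescent dextran–acrylamide cast is a reasonable candidate, as it marks almost all vessel area in mouse brain and spares GFAP staining. Tomato lectin delivered through the circulation can miss roughly 40% in mice.
5. Confirm in guinea pigs that the candidate runs unbroken and that GFAP matches conventionally fixed controls. This is especially important if she considers gelatin–FITC–albumin, which makes staining patchy and lowers GFAP-positive area in mice.

If she is restricted to her original two stains, she should describe the pattern qualitatively and mention any gaps in the legends, without treating them as evidence of lost basement membrane.

My recommendation is to run the three-label pilot first. She can keep her collagen IV mask if it proves continuous at both ages, GFAP-rich segments included, and should otherwise validate a replacement before scoring.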